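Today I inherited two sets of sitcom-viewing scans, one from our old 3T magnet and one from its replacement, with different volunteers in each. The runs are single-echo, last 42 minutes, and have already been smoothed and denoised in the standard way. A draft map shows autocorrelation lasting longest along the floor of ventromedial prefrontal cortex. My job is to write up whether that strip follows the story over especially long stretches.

That strip borders the sinuses. I would have expected dropout to shorten autocorrelation, but after smoothing it can apparently act like slow noise and imitate long integration. Reports conflict, so I should plot decay time against temporal signal-to-noise ratio (tSNR) myself, dividing each voxel's pre-denoising mean by its standard deviation.

Then I will regress decay time on tSNR within each magnet's dataset and correlate the two residual maps. I will only highlight the strip if it remains slow in both, and even that cannot prove a neural origin.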